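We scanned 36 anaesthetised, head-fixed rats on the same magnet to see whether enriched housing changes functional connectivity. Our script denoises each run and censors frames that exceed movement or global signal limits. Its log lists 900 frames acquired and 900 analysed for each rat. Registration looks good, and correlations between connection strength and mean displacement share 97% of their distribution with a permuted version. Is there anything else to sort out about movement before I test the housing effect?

You can proceed to the housing analysis.

With a censoring step in the script, the thing to ask is whether some animals lost more data than others. When they do, connectivity can vary with the amount lost while appearing unrelated to mean displacement in the remaining frames. That calls for additional checks against censored counts and retained proportions, with denoising or exclusions reconsidered if either fails.

Your log settles the matter, because 900 frames went in and 900 came out for every rat. Neither limit removed anything. No large movements have been hidden from the mean, and each animal's estimate rests on a run of the same length. There is no variation in data loss for connectivity to follow.

You can therefore read the 97% in the usual way. It is above the conventional 95% mark and suggests little broad linear dependence on motion, although a particular connection could still be affected. State the censoring limits, say that no frames exceeded them, give the overlap, and compare the two housing groups as planned.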